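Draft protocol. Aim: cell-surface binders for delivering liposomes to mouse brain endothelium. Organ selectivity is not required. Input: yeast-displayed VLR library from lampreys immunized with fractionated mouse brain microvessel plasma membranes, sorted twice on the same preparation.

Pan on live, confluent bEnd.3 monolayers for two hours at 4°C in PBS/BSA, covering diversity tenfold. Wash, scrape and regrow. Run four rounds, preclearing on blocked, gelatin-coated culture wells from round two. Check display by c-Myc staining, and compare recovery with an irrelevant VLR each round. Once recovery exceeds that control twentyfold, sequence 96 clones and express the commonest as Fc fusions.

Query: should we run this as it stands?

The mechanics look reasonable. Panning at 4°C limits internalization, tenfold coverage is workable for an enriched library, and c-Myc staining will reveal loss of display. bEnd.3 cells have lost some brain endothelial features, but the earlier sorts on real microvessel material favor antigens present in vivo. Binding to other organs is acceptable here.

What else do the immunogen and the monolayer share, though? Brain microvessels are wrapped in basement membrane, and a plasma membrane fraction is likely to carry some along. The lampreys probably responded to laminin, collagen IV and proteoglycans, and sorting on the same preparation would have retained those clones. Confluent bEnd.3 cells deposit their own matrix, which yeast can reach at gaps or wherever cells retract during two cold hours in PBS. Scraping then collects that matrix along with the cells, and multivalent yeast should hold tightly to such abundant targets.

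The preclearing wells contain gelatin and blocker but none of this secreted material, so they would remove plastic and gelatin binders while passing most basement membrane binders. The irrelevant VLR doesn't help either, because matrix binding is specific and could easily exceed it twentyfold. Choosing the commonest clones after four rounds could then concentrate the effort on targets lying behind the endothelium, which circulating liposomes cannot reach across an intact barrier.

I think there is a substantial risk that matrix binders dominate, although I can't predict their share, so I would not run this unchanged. Could we simply swap the gelatin for something better and keep the schedule? Purified laminin would remove only one more class of binder, so the preclear needs the whole mixture that these cells deposit. Waiting until round two also assumes that the unwanted clones start out rare. After two sorts on the immunogen they may already outnumber the cell binders, and an unprotected first round would carry them forward again.

I would therefore subtract on bEnd.3 matrix in every round, including the first. Grow extra monolayers about a week ahead, remove the cells without enzymes, and confirm that matrix remains. Rock the yeast on that blocked matrix for two hours at 4°C, then transfer the unbound yeast straight to live cells.

Each round, plate dilutions from both surfaces and calculate the fraction of applied yeast recovered from each. Pick clones only once cell recovery is well above matrix recovery as well as the irrelevant control, and make Fc fusions from those that individually bind cells and spare matrix.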